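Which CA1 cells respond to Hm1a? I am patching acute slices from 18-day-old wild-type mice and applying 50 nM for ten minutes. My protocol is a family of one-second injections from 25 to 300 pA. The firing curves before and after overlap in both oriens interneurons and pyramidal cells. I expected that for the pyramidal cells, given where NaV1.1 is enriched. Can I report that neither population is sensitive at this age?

Not yet. Firing rates during long steps can stay flat while responses to synaptic input increase substantially, probably because somatic injection bypasses dendritic amplification.

Put a stimulating electrode on the Schaffer collaterals and leave out synaptic blockers. Keep the cell near −60 mV with no more than 50 pA. Find the intensity that gives four to six spikes from ten shocks at 1 Hz, then wash in Hm1a and repeat without touching the stimulator. At that starting point, a few millivolts can convert many failures into spikes.

Expect probability to climb by roughly 0.3 in oriens interneurons. Expect a rise in your pyramidal cells too, even with inhibition working. NaV1.1 enrichment in interneurons does not make pyramidal cells insensitive, and the stimulus they need for 50% firing may roughly halve.

Compare the changes with time-matched vehicle recordings, and watch the fiber volley and field EPSP slope for altered input. Ten trials per condition will serve for comparing groups, but are too few to classify individual cells.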